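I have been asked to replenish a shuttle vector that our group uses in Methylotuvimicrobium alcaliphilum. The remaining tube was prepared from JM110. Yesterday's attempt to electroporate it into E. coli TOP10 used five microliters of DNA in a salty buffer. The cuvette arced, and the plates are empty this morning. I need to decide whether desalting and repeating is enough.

Empty plates can arise from a failed pulse or from DNA that the recipient rejects. JM110 DNA lacks Dam and Dcm methylation, which can prevent transformation when it goes directly into M. alcaliphilum. My recipient, however, is TOP10, which readily accepts unmethylated plasmids, and the arc points to salt. I will desalt the DNA, elute it in water and pulse one microliter with fresh cells in a chilled cuvette. After an hour of recovery in SOC, I will plate on selection beside a no-DNA control.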